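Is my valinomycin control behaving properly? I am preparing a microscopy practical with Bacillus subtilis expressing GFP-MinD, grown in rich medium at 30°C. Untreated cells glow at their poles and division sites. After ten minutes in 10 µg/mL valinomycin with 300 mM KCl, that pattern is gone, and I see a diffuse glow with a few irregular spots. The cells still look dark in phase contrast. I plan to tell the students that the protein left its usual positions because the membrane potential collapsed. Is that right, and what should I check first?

Yes, that is the right reading.

The expectation that depolarization will release a membrane protein can fail when the protein binds without the potential and follows a lipid domain. MurG is such a case. Valinomycin clusters the fluid domains it occupies, so it stays on the membrane in large foci beside surviving small ones. Lipid II binders also give large MurG foci, so that reporter has to be judged by its remaining signal.

Your fusion is to MinD, which needs the potential for normal membrane binding. Losing the polar and septal pattern is its expected response, and that can include both detachment and irregular spots. You can run the standard assay as follows.

1. Grow the cells to an OD600 near 0.3, keeping the inducer concentration constant if your fusion needs one.
2. Check that your dose slows exponential growth by 50–70% without lysis, and adjust it if necessary.
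3. Split the culture. Give one half valinomycin and the other the same volume of solvent, with 300 mM KCl in both. This shows whether the salt or solvent alone changes the pattern.
4. Image both after 10 and 30 minutes with identical settings. Mount the cells just before viewing, because oxygen shortage under a coverslip can also lower the potential.
5. Exclude cells that have turned pale in phase contrast, and score the rest for whether they retain polar and septal fluorescence.
6. Confirm the result with DiSC3(5). In a cell suspension, its fluorescence rises when depolarized cells release it. Include a cell-free sample to check for interference with the dye.

The dye is a useful partner because MinD also responds to some drugs that do not depolarize. If the control keeps its pattern and the two readouts agree, give the students the explanation you planned.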